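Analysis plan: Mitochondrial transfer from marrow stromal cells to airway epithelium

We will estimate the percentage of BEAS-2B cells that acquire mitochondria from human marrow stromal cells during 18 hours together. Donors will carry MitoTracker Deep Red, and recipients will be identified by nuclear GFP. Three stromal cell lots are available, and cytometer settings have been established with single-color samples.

Only cultures whose donors were stained the previous day will enter the primary analysis. Donors used after a rinse and a short rest still shed dye, which can stain every recipient and overwhelm rare transfer events.

Attached donors will receive 100 nM dye for 20 minutes at 37°C, a PBS rinse and five medium washes. They will then spend 24 hours in dye-free medium. After harvest and two pellet washes, they will be seeded with recipients at 1:1.

Each run will include recipients exposed to the same donors across a 0.4 µm insert for all 18 hours. Alongside the co-culture percentage, we will report:

Background = % positive in the insert control − % positive with unstained donors.

Because the 24-hour interval rests on limited microscopy evidence, we will first compare 1, 6, 16 and 24 hours on our cytometer. The final interval must leave donors bright, background near zero and control median fluorescence unshifted.

Contact-dependent dye passage remains possible, so confirmation will require discrete organelles in confocal stacks and a repeat with genetically labeled mitochondria.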